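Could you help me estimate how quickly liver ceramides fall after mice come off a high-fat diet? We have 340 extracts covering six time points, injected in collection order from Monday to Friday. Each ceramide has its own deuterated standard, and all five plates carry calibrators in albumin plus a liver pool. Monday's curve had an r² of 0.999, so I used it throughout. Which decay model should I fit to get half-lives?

Recalculate every extract against the calibration injected closest to it before fitting any decay. Regress area ratio on concentration for each plate, weighting by 1/concentration, then take (ratio − intercept)/slope.

Sphingolipid response can shift during a week despite matched deuterated standards, and Monday's r² cannot speak for Friday. With your injection order, a sinking slope would masquerade as faster clearance.

Next, plot slopes and recalculated liver pool values against injection time. If the pool holds steady, fit your half-lives. Otherwise, reinject with time points interleaved beside fresh calibrators.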